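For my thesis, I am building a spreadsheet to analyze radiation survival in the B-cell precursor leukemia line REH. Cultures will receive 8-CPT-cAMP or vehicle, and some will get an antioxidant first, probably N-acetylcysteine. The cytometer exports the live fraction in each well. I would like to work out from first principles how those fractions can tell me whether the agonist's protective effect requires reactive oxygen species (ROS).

A cell counted as alive has survived both its chemical treatment and the radiation. Call unirradiated viability under a treatment B, and radiation-specific killing R. Irradiated viability is then L = B(1 − R), giving R = 1 − L/B.

This isolates radiation killing only if the chemicals are not themselves pushing cells toward death. N-acetylcysteine with 8-CPT-cAMP violates that condition. Though separately tolerated, they jointly cause severe apoptosis in unirradiated cells of this type, apparently by a route other than ROS scavenging. L falls just as it would if protection needed ROS. Neither division nor subtraction fixes this, since the remaining cells may respond differently to radiation. You therefore need a different scavenger, and a measurement of B for the combination.

1. Choose ascorbate. Compare vehicle, agonist, ascorbate and both without radiation. Proceed only if the combination causes no clear excess death over its components.
2. Seed those four conditions at 4 × 10⁵ cells/mL. Give 100 μM ascorbate for one hour, followed by 100 μM 8-CPT-cAMP, as assigned.
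3. After 45 minutes, deliver 10 Gy to one set and leave a matching set unexposed.
4. Two hours later, measure ROS with CellROX Green. Include a control given 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. Check that ascorbate also suppresses the ROS from your actual treatment.
5. Read propidium iodide uptake at 24 hours. Inspect the combination's B again, then compute all four R values.
6. Calculate protection as P₀ = R(vehicle) − R(agonist), and protection under scavenging as P₁ = R(ascorbate) − R(both).

With ROS suppressed, P₁ close to P₀ argues against a requirement for ROS. A clearly smaller P₁ supports one, pending confirmation with a second compatible scavenger. If the irradiated combination shows more death than radiation alone, suspect a toxic interaction.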